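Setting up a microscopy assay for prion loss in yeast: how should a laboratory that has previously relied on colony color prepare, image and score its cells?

Assuming you follow [PSI+], score Sup35-GFP foci against diffuse fluorescence. Use a functional fusion at the native locus, since overexpression can induce prions. If you need red, briefly express Sup35NM-TagRFP-T. Avoid Sup35NM-mCherry, which often looks diffuse in [PSI+] cells and so mimics prion loss, probably because cleavage releases soluble fluorescent fragments.

Grow cells to mid-log phase in synthetic medium with about 100 mg/L adenine, because the red pigment fluoresces. Mount on 2% agarose pads and collect stacks at 100x with 0.3 to 0.5 µm steps and fixed exposures.

Score at least 200 cells from each of three cultures blind, as foci, diffuse or ambiguous, excluding dead cells. Using the same reporter, include a known positive and a control cured by passage on 3 to 5 mM guanidine hydrochloride.

Initially, plate the same cultures on quarter-strength YPD and compare with colony color. Cells that look diffuse can still carry seeds too small to see.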